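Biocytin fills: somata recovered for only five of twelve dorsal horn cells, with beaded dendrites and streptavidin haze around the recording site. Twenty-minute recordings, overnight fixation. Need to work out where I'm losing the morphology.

You are most likely losing the somata during pipette withdrawal, when the cell body pulls away or ruptures. That would also explain the beading and some of the haze. Twenty minutes of filling and overnight fixation are normally ample.

Retract in small steps along the pipette axis while watching the test pulse, aiming for the capacitive transients to disappear and resistance to climb into the gigaohm range. Choose cells at least 30 to 50 µm deep. Haze also comes from biocytin expelled on approach, so use about 0.2%, keep positive pressure low, move elsewhere after a failed attempt, and perfuse for five to ten minutes before fixing.

To locate the loss, note the resealing and final holding current for your next few cells, then stain the slices whole. Missing somata after poor reseals implicate withdrawal. Beading in cells that became leaky suggests deterioration during recording, so check slice health and internal osmolarity (about 285 to 295 mOsm). If healthy, cleanly resealed cells still bead, use fresh 4% paraformaldehyde in phosphate buffer at 4°C and transfer slices with a wide-bore pipette.

Use 0.3% Triton with overnight streptavidin, wash thoroughly, and mount the recorded face towards the coverslip. If you have been resectioning, check the first sections, where superficial somata are easily lost.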